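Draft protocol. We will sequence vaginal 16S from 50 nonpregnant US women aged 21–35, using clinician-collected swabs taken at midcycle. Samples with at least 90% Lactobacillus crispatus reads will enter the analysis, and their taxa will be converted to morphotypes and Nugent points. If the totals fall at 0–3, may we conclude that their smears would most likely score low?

Comments. Converting between methods by rule is risky for specimens that a scale was never meant to describe. Communities dominated by Enterococcus or Staphylococcus, for example, suggest 4–6 but most often score 0–3, for reasons still unknown.

That discrepancy requires lactobacilli, Gardnerella and BVAB1 all to be scarce. Your entry criterion selects communities dominated by the very rods that define the low end of the scale, where the conversion generally works. The conclusion would be sound.

1. Count L. crispatus as large Gram-positive rods.
2. Add the points in the usual way.
3. Report 0–3 as the likeliest smear category.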